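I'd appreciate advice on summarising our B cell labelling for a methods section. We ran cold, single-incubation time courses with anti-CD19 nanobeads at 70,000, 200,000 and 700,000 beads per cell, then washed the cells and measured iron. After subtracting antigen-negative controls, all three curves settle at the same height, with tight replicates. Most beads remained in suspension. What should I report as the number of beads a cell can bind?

Curves like these flatten when either the cells' available sites or the usable beads run out. If a scarce, strongly binding fraction of beads is the limit, the plateau climbs with dose, and finding capacity takes repeated incubations with new beads. Yours stays put over a tenfold dose range, which places the limit on the cells. Go ahead with the ordinary analysis. Fit b(t) = A(1 − exp(−kt)) with a shared A and a separate k for each dose, and give A, with its confidence interval, as the capacity.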